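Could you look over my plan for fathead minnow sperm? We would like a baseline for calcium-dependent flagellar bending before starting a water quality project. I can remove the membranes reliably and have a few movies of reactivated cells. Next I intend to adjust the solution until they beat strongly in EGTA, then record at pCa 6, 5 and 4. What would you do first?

Optimizing in EGTA is customary, but it can select an ATP level that fails in calcium. Zebrafish sperm beat faster yet reactivate less often as ATP climbs, and may stop entirely at pCa 4 around 150–200 µM. Support for that figure is limited, and minnows may differ. Begin at 50 µM ATP, then try 100, 150 and 200, at pCa 4 and in EGTA. Keep 50 µM ADP present to reduce frequency variation. Count beating cells, and run everything at the concentration giving the most steady ones at pCa 4, however leisurely their beat.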